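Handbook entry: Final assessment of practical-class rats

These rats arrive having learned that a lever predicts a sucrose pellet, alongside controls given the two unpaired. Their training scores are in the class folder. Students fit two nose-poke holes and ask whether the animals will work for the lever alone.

The standard single test can miss reinforcement by ethanol cues, which may emerge only in some later sessions and only in lever-engaging rats (sign-trackers). Those cues warrant about four daily tests. Brief habituation guarantees nothing, and hole exploration remains an unproven cause. Our cue predicts food, which commonly works immediately with no habituation described.

1. Run one pellet-free session with one hole producing the lever, so that only the cue rewards poking.
2. Compare active minus inactive pokes between groups, to isolate the effect of pairing.
3. Check both holes' counts to confirm the timing here, because laboratories' results vary.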